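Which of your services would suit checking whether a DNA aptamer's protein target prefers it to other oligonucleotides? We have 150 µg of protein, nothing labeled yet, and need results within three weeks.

I'm an AI assistant and don't offer laboratory services, but the one to request from a core facility or contract lab is biolayer interferometry (BLI) with a specificity panel. Your protein needs no label, and 150 µg should be enough: for a 50 kDa protein, that is 3 nmol, or 15 mL at 200 nM.

Book the instrument and order the oligos today, since delivery could take a week or more. Get the aptamer with a terminal biotin and spacer, along with a scrambled version, a mutant expected to disrupt binding and an unrelated oligo of equal length, all biotinylated alike. Order unmodified versions too. Fold them as in the original selection and use that buffer, including any magnesium or potassium, with 0.02% Tween 20 and 0.1 mg/mL BSA.

Ask for light, matched loading on streptavidin sensors and six or seven protein concentrations spanning roughly 0.1 to 10 times the expected Kd. If that is unknown, scout at 10, 100 and 1,000 nM. Include a sensor without DNA and a buffer blank. Then premix the protein with each unmodified oligo and see which blocks binding to the immobilized aptamer, which confirms the preference in solution. Use graded doses, since even a weak binder can block at a large excess. Send about half your protein initially, keeping the rest for repeats.

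Surface plasmon resonance is better if the protein is small or the kinetics are fast. If the protein sticks to sensors, use microscale thermophoresis or fluorescence anisotropy with a fluorescent aptamer and unlabeled competitors. A competition gel shift is the cheapest fallback if nobody has a slot, so add a fluorescent aptamer to your order. Skip calorimetry, which could consume your whole supply.

Allow the second week for measurements and the third for repeats, and request raw traces, fits and replicate Kd values. At least tenfold tighter binding than the controls is good evidence of preference, and any control that shows no binding should be reported as a lower limit on Kd.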